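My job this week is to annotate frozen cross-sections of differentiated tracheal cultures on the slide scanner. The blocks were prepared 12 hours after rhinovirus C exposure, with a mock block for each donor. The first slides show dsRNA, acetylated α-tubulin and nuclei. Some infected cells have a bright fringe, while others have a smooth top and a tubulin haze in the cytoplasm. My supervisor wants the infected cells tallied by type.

That cytoplasmic haze is the clue. This virus can disperse a ciliated cell's apical tubulin by 12 hours while FOXJ1 persists, so a smooth top does not establish a different cell type. Rescanning at higher resolution would not help.

I will stain fresh sections with FOXJ1 added, using isotype-specific secondaries, and set thresholds on the matched mocks. I need stacks at steps of 1 µm or less to connect each dsRNA signal to its nucleus. Cells whose nuclei lie outside the section go on a separate list.

Any FOXJ1-positive cell counts as ciliated, and I will note independently whether its tubulin is apical, dispersed or absent. Clearly tufted cells without FOXJ1 count too, with a flag. Cells with neither are non-ciliated. Each donor's result is ciliated infected cells divided by scorable infected cells, reported beside the tuft-only fraction.

Not every lab sees this effect, and immature cells also carry FOXJ1. Before blaming infection, I will check that FOXJ1-positive cells lack a fringe more often when infected than in neighboring tissue or mocks.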